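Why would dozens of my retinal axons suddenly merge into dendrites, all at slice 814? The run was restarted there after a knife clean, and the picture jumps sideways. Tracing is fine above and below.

The sideways jump has almost certainly misaligned the stack, so axons on slice 813 overlap dendrites on 814 and the segmentation joins them.

Flick between those slices, watching mitochondria or vessels in the centre and corners. If everything moves together, measure the offset and, on a copy, apply that translation to 814 and every later slice. Fiji or TrakEM2 can do this. If the offset varies across the field, use an affine or gentle elastic alignment.

Apply the same transform to your existing labels and skeletons so you keep the good tracing. Then split the false merges and rerun segmentation for about 20 slices either side, since realignment alone won't undo them.

If profiles still don't match, the restart may have cost some tissue or produced a few bad cuts, so check the log and nearby images. In that case, block automatic linking across the join and reconnect the axons by hand, starting with the largest and using their neighbours as landmarks. Flag ambiguous continuations, and allow for any missing thickness in your measurements.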